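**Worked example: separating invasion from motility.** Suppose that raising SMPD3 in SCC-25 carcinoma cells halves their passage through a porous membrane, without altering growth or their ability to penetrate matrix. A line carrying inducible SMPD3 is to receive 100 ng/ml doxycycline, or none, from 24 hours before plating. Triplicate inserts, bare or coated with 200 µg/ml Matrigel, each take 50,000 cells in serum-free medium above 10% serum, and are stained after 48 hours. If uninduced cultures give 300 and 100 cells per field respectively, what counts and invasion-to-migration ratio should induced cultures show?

Since only the induced cells receive doxycycline, any effect of the drug would be credited to SMPD3. However, 100 ng/ml is about 0.2 µM, whereas substantial effects on metalloproteinases, growth and migration generally need several to tens of micromolar. It is unlikely to contribute much to a twofold change, and empty-vector cells given the same dose would confirm that.

The bare inserts could also run short of cells over 48 hours, letting the slower culture catch up. Assuming a standard 0.33 cm² insert, 50,000 cells amount to roughly 1,500 per mm². A 20× eyepiece field covers roughly 1 mm², so 300 cells represent about a fifth of the input, which neither empties the upper surface nor fills the underside. A much smaller field would imply more depletion, so use your own field area, but nothing given suggests a plateau.

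The serum gradient will weaken too, because proteins diffuse a few millimetres in two days, comparable to the depth of the medium. Cells delayed by Matrigel may therefore meet a weaker stimulus, but this applies to both cultures and is already reflected in the control counts. Induction normally takes hours, so the 24-hour head start should have SMPD3 raised while the gradient is steepest.

You should expect about 150 cells per field on bare inserts and 50 on Matrigel. Cells on coated inserts must still cross the pores, so halving that step halves both counts. The invasion-to-migration ratio is 50/150, or about 0.33, the same as the uninduced 100/300, giving a relative invasion index of 1. The lower Matrigel count is fully explained by reduced motility.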